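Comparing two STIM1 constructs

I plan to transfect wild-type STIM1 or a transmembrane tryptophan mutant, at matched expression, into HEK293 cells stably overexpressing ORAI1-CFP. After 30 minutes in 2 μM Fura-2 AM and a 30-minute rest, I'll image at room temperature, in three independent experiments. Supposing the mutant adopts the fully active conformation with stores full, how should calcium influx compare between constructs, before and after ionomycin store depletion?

Before depletion, the mutant should give substantial calcium influx, while wild type gives little. After ionomycin, wild-type influx should rise sharply to roughly the mutant's level, and the mutant should gain little more.

Wild-type STIM1 stays inactive while its luminal EF-hand binds calcium, and exposes its ORAI1-activating domain when stores empty. A fully active mutant has already made that change, so depletion has little left to switch on. With extracellular calcium present, expect a high resting Fura-2 ratio in mutant cells that falls on calcium removal and rebounds on add-back. Ionomycin will also cause a brief store-release transient with either construct, which is separate from influx.

Could the abundant ORAI1 make the mutant look spontaneously active? Extra channels enlarge the signal, but they still need active STIM1 to open. Both constructs meet the same channel supply at matched expression, so any background from overexpression also appears in the wild-type cells. A large excess of resting influx with the mutant therefore reflects its activation.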